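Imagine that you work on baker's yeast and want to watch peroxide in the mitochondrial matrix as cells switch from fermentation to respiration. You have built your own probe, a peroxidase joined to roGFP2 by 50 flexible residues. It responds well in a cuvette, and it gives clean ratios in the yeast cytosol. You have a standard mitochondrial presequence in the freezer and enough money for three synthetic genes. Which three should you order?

Many of you will suggest three different presequences on the same probe. I would keep one presequence and vary the linker. Make about 30 residues your main construct, add one at about 20, and keep the original 50 for comparison.

Why tamper with something that works? Neither the cuvette nor the cytosol asks your protein to cross a membrane. A long flexible linker can pass both tests and still leave a fusion stranded outside the organelle. If you change only the presequence, all three genes carry that same risk.

Now image each version against a mitochondrial marker. A diffuse cytosolic glow points to failed targeting, whereas darkness might also mean poor expression or degradation. Then retest the peroxide response beside a catalytically inactive control with the matching linker, because cutting too much can hinder contact between the domains. Keep a version that passes both checks.

I should warn you that this advice rests on one NADPH sensor, and nobody knows the mechanism. Thirty is a sensible first guess, and your own images will test it.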